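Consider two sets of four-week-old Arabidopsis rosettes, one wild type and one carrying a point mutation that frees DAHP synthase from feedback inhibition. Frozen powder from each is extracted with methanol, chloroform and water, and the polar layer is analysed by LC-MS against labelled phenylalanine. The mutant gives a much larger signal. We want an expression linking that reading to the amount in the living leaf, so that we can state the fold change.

The usual calculation equates the reading with the leaf's pool, overlooking phenylalanine made during extraction. Let the leaf contain P of phenylalanine and A of its acid-labile precursor, arogenate. If a fraction f converts, the recovery-corrected reading is

M = P + fA, so M/P = 1 + f(A/P).

Labelled phenylalanine corrects losses but leaves fA untouched. With water, f is about 0.5, so an A/P of ten gives a sixfold overestimate. That is roughly the upper figure, and it is thinly supported, so compare extractions yourself. Wild type has little arogenate, so the error does not cancel between genotypes.

We must therefore shrink f. Per 175 µL of methanol:chloroform supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10. Freeze-dry the upper phase and dissolve it in 80% methanol containing 1 mM NaOH. Now f should be at most 0.05, although large pools still contribute.

Surviving arogenate adds another term by forming phenylalanine ions in the spectrometer. Remove it through zwitterionic HILIC separation, integrating m/z 164.071 in negative mode only at authentic phenylalanine's retention time.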